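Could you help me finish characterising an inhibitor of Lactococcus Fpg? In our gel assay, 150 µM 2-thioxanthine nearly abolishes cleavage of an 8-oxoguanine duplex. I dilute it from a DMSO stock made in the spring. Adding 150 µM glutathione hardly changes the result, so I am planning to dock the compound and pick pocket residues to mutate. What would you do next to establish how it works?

Before docking, run LC-MS on that stock. In DMSO, 2-thioxanthine can form a disulfide that oxidises Fpg's zinc finger. Expect pure thione to be inactive at your dose, and test a fresh, DMSO-free solution alongside. Equimolar glutathione may only halve the damage rate, so your result leaves oxidation open.

Mix each preparation with 5 µM enzyme and 100 µM of the zinc indicator PAR, without EDTA. Follow absorbance at 500 nm for an hour against solvent and enzyme-free controls. Compare rates with no reductant, glutathione and 750 µM TCEP. Stock-dependent zinc release that TCEP suppresses supports oxidation.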